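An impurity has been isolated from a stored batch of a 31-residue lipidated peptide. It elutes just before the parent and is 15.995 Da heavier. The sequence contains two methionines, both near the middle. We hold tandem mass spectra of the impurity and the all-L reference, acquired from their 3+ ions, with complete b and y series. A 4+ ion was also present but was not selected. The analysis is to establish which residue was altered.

The existing 3+ spectra will be used. Precursor charge becomes a concern when locating a D-residue, because inversion leaves masses unchanged and the revealing intensity differences may appear at 4+ yet be missing at 3+. This impurity carries an extra oxygen, so fragment masses mark the site. We will match b and y ions within 10 ppm, allowing an added 15.995 Da, and find where each series first shifts. The site will be assigned where both series agree and flanking cleavages isolate one residue. No 4+ acquisition is needed.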